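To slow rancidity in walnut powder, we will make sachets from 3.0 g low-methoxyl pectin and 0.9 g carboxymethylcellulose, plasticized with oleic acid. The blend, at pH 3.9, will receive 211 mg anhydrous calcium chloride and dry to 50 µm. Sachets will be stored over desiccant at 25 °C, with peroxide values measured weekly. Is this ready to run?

Review: Moisture is the usual objection to pectin packaging, but the desiccant answers it. My concern is that the crosslinker is treated as calcium alone. Every ion arrives with a partner, and a salt that shifts the pH can remove the charged sites that its own metal needs. Chloride takes this blend to about pH 3.5, pectin's pKa, leaving half the carboxyl groups uncharged. The sachets may admit more oxygen than necessary, understating how well pectin can protect walnuts.

At equal calcium, the counter-ion can change the oxygen barrier. Please substitute 354 mg calcium propionate, which should give about pH 4.8 and lower permeance, probably because more carboxylates can crosslink. Results are mixed between laboratories, so before filling sachets, cast replicates with each salt, measure their oxygen permeance dry, and compare them after multiplying by thickness.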